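A fly geneticist naturally assumes that a "brain driver", a tool for switching on chosen neurons, acts in the brain. Many also act in the nerve cord. When activation brings extra sleep and then a deficit, the apparent rebound can be a separate effect, probably from the cord.

A microbiologist likewise trusts that bacteria recovered from a mouse are the ones administered if their standard genetic type matches. But the animal's own bacteria can share that type, making an unsuccessful inoculation look perfect. In neither field does repetition expose the mistaken identity.

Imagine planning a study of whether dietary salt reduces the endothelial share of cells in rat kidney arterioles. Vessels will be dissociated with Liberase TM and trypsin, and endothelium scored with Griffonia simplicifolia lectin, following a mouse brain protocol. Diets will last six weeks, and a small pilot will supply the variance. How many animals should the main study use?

That calculation depends on a single borrowed label meaning the same thing in a new place. Wherever unexamined populations share a label, they contribute to both its average and its scatter. Arteriolar muscle could be the unnoticed nerve cord or resident microbe here. The study might then be sized for the wrong cells, and a thickening muscle layer read as a gain in endothelium.

The grounds for suspicion come from rat brain arterioles, where, after the same digestion, this lectin can stain smooth muscle and leave CD31-positive endothelium blank. Laboratories do not all agree, the explanation is unknown, and kidney may behave differently.

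So make the pilot establish identity first. Under both diets, stain with lectin, anti-CD31 and the myeloid marker anti-CD11b in separate colours. If lectin and CD31 label different cells, test the lectin-only fraction for the muscle transcripts Acta2 and Myh11. Then calculate animal numbers from the variation in the CD31-positive, CD11b-negative percentage between independent preparations, counting any pool of rats as one replicate.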